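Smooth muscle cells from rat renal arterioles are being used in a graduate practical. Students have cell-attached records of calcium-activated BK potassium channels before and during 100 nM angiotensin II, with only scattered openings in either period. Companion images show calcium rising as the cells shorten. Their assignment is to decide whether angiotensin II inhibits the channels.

Angiotensin II raises calcium, which itself opens BK channels.

1. Why are these records inconclusive? Calcium-driven activation can mask inhibition, and there is little resting activity to reduce.

2. What should the students do? They should establish a plateau with 1 µM ionomycin in saline containing 1.8 mM CaCl2, then add angiotensin II alongside it, confirming that calcium rises no further. The fractional drop from plateau activity, checked against vehicle, measures inhibition at high calcium.

3. Why not remove calcium? Openings would dwindle, and the inhibitory pathway might fail because cytosolic phospholipase A2 requires calcium.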